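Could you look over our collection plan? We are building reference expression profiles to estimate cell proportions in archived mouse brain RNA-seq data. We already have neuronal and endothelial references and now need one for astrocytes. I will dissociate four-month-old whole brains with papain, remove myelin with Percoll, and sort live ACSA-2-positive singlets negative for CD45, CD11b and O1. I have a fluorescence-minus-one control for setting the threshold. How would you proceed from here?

The most useful change is to collect only the ACSA-2-high population. Your control shows where background ends, but above it lies an intermediate population that supplies both neuronal and endothelial RNA. Your astrocyte reference would then partly resemble the other two, distorting the estimated proportions. Adult neurons do survive poorly, yet fragments without nuclei can register as live singlets. Whether fragments or whole cells carry this RNA is unsettled.

1. Retain your viability, singlet and exclusion gates. Oligodendrocytes stain weakly for ACSA-2, and myeloid cells can capture the antibody through Fc receptors.

2. Divide the remaining positive events into high and intermediate gates. Inspect each on forward versus side scatter, and use their different distributions to refine the border.

3. From a trial preparation, save unsorted suspension, a high-only sort and a combined high-plus-intermediate sort. Compare Aqp4, Snap25 and Pecam1 by qPCR. Move the border upward if either of the last two is poorly depleted.

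4. Sort high cells from every reference animal by the same criteria, and keep the flow files.

5. After sequencing, compare log2 transcripts per million across marker sets. Aldh1l1, Slc1a2 and Aqp4 should be abundant. Neuronal genes (Snap25, Syt1, Tubb3, Dcx and Reln) and endothelial genes (Pecam1 and Tie1) should be very low, which is achievable without CD31 exclusion. Check Mog, Pdgfra and Pdgfrb for oligodendrocytes, their precursors and pericytes.

6. Before reusing any older, broadly gated library, divide its intermediate event count by all events collected. If contaminant markers rise with that fraction across libraries, leave those libraries out of the reference.

This advice rests on limited marker evidence, so only your pilot can tell you how large the contamination is. You may also lose some weakly stained astrocytes. Repeat the validation if you change age, region, enzyme or disease model.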